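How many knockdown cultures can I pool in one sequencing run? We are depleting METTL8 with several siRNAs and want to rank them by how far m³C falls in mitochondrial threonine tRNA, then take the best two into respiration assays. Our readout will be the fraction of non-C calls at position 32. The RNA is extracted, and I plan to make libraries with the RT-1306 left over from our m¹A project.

Pooling depends on how many informative reads cross position 32, so settle the enzyme first. I would use ProtoScript II at 42 °C in its standard buffer with 1 mM dNTPs and 10 mM DTT. Although derived from M-MuLV, it bypasses m³C well and tends to miscopy it slightly more often than RT-1306, whose evolution for m¹A guarantees nothing here. Support for that edge is narrow, so pilot both on synthetic m³C RNA, comparing mutated read-through reads divided by all reads reaching the site, stops included. Then size your pool from position 32 coverage in a test library.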